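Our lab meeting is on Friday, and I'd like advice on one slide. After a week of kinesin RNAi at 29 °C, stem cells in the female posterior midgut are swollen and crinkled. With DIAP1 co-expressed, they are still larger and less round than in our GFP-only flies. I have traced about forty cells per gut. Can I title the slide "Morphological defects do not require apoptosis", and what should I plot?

That title could blame the kinesin knockdown for changes caused by DIAP1, which can enlarge these cells unaided. Larger cells are also more crinkled in any genotype. The evidence is slim, so check by imaging age-matched DIAP1-only flies before making the claim.

Plot areas first. RNAi plus DIAP1 must exceed DIAP1 alone, or the size result is inconclusive. Then plot gut medians of 4π × area/perimeter² using similarly sized cells. If the combination remains as crinkled as RNAi alone, and more so than DIAP1 alone, apoptosis probably isn't the main cause of the crinkling.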